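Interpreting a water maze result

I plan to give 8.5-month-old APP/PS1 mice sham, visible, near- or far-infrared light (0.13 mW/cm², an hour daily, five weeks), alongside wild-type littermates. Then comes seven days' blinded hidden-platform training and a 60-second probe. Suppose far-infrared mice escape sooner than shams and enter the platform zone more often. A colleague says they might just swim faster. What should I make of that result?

I remember that the water maze was developed for rats, which swim steadily and reliably seek escape. Latency measures learning only if groups share those properties. Mice float, hug walls and chill more readily, and both proposed readouts depend on movement: a faster mouse arrives sooner and crosses any zone more often. So my colleague's mechanism is real.

How large would it need to be? As rough examples, cutting latency from 45 to 30 seconds, or raising entries from two to three, would require swimming 50% faster along equally uninformed paths. APP/PS1 mice of about ten months generally swim competently, leaving little motor deficit to rescue. I also see little reason for this exposure to make them much stronger swimmers. It delivers roughly 3 mW to an animal producing several hundred milliwatts itself, so even warming is slight. A small speed difference could explain a marginal result, but is unlikely to explain a substantial one.

I would read the result as most likely showing better spatial learning and memory in the far-infrared group. The same tracks can answer my colleague without another experiment, so I would report swim speed, path length to the platform and probe time in the target quadrant. I expect similar speeds, shorter paths and a stronger target preference, shifted towards the wild-type values. I would withdraw the memory interpretation if speed rose while path length and target preference stayed unchanged.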